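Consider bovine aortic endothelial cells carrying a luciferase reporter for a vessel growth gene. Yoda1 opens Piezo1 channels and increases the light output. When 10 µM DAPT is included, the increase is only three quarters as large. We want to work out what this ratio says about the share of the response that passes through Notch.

Write the response as R(C, N), with calcium entry C and Notch cleavage permitted (N = 1) or blocked (N = 0). We want R(C, 1) − R(C, 0). DAPT instead gives R(C, 1) − R(kC, 0), because it can also reduce entry. Limited human endothelial evidence puts k near 0.7, so even a Notch-independent reporter could lose a quarter.

Therefore, measure k as the integrated Yoda1-evoked calcium signal with inhibitor divided by that with vehicle. Since R may be nonlinear, rescaling is unreliable. Instead, block cleavage with the ADAM10 inhibitor GI254023X at 5 µM and verify k ≈ 1. A loss then supports pathway involvement.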